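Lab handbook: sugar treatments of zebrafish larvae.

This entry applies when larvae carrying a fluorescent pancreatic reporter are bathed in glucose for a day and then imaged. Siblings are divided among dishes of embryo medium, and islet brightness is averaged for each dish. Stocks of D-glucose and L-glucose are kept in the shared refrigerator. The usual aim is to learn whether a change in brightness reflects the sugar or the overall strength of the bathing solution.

1. Set up four baths from each clutch: plain medium (M), D-glucose (D), L-glucose (L) and sorbitol (S), with all additions equimolar. Sorbitol is essential because L-glucose, although a useful test of metabolism, may itself trigger a glucose response.

2. Treat and image the baths together, in replicate dishes, so that age and imaging day cannot masquerade as treatment effects.

3. Report S − M, L − S and D − L with confidence intervals. Under additivity, these separate the total into osmotic, shared nonosmotic and D-specific portions.

4. Test both glucoses against sorbitol before naming a cause, because their agreement with each other cannot establish osmolarity. A similar shift in all three suggests osmolarity, whereas a shift confined to the glucoses suggests sugar action without metabolism. Record a shared shift as unexplained if sorbitol was left out.

5. Bring in a chemically different osmolyte when sorbitol is equivocal, since equal molarity only approximates equal osmotic stress in an animal.

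6. Repeat the full set for every new reporter, because evidence that L-glucose is active is sparse and may not transfer between assays.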